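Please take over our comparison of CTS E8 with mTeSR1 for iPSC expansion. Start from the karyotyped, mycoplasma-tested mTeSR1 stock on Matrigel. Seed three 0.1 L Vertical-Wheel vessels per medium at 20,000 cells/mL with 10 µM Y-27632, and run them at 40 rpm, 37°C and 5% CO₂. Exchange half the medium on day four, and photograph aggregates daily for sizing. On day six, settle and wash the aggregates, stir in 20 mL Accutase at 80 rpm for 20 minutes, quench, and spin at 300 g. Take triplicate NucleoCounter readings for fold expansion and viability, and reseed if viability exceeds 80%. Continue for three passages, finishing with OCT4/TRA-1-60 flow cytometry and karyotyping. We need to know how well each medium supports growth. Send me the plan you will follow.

The NucleoCounter will count stained nuclei in the suspension that remains after settling, washing, digestion and centrifugation. Fold expansion therefore combines growth with recovery. Cells that disintegrate or are discarded never enter the viability calculation, so a harvest can exceed 80% viability despite substantial losses.

Those losses could differ between media. E8 lacks the albumin present in mTeSR1, and the two may produce aggregates of different size and fragility. Small aggregates settle slowly, while large ones may resist 20 minutes of Accutase. Equal growth could thus give unequal counts. Daily photographs reveal size but not total cell number, and triplicate readings would repeat the same bias.

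The starting stock creates another imbalance. Cells entering E8 face a new medium and suspension culture together, whereas the mTeSR1 cells face only suspension. Three passages may reveal recovery, but an early setback would lower cumulative expansion and could eliminate the E8 vessels at the first viability threshold.

The sparse feeding could limit either medium through growth factor decay or acid accumulation. However, the inoculum is low and the schedule is shared, so it can stand provided the conclusion applies to this feeding regime. Lower shear protection in E8 is similarly part of its performance in these vessels. Y-27632 exposure is matched, and the final flow cytometry and karyotyping address growth by differentiated or grossly abnormal cells.

The plan is to run three vessels per medium for three six-day passages, using the stated seeding, agitation, feeding, harvest and final tests, with two additions. First, split the stock and grow it for two or three parallel passages on Matrigel in each medium before inoculation. Second, take a well-mixed sample of known volume before settling at each harvest and count total nuclei after direct lysis of the aggregates, reporting this alongside viable recovered yield. Adaptation bias is fairly likely, while unequal recovery is less certain. With both addressed, the comparison should rank growth under these conditions with reasonable confidence.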